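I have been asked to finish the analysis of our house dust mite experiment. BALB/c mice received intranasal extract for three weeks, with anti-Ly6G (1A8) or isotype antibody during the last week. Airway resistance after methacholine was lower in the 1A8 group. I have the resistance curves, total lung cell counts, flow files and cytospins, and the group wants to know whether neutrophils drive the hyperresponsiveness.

These lungs will be full of eosinophils, and in type 2 inflammation many can carry Ly6G, so 1A8 may have removed them too. Before crediting neutrophils, I need eosinophils per lung in both groups. I'll gate CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter, leaving Ly6G out because a Ly6G-negative gate would discard the very cells at risk. If their numbers held while neutrophils fell, a neutrophil contribution is supported. If they dropped, I'll request an anti-CCR3 arm with its own isotype. Should that also lower resistance, eosinophil loss could explain both results.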